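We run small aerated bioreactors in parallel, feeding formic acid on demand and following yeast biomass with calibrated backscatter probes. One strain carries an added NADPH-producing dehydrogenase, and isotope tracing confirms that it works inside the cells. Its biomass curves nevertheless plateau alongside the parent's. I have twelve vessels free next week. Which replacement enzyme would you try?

A biomass probe cannot distinguish a useless enzyme from one whose contribution is erased by oxidative damage, a real possibility when formate impairs respiration. Tracing misses that damage too. Keep your enzyme for now, and assign three independent clones per strain to both antioxidant and solvent-only vessels, using a dose the parent tolerates. From the plateaus, calculate I = (protected engineered/protected parent)/(unprotected engineered/unprotected parent). Retain the construct if I clearly exceeds one and it wins under protection. Reports are mixed, so measure reactive oxygen species yourself. If they stay high, the run is inconclusive.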